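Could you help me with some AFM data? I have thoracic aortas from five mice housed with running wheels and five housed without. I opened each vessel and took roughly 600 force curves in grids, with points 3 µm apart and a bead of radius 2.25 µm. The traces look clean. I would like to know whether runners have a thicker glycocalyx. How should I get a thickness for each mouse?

One overall thickness could make your runners' coat look thicker when it simply covers more area. Dissected endothelium is a patchwork, and the brush model gives even uncoated cells a short length, along with an inflated modulus.

Start by fitting F = (16/9)E√R δ^(3/2) at low and high load, where δ is indentation and R is your bead radius. Don't reject traces for lacking a modulus plateau. Take Z₀, the contact position, from the high-load fit and form h = Z₀ − Z + d + δ, with deflection d and piezo position Z increasing on approach. Get length L and density N by fitting F = 50k_BT R N^(3/2) L exp(−2πh/L) for h/L between 0.2 and 0.9.

Now do the essential sorting. Run a two-component Gaussian mixture on log L and log high-load modulus, keeping the best of many starts. Calculate each mouse's geometric mean thickness from the long, soft cluster alone, and report that cluster's share as coverage.

Staining hasn't confirmed such labels, so distrust yours if the clusters merge or the maps look speckled.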